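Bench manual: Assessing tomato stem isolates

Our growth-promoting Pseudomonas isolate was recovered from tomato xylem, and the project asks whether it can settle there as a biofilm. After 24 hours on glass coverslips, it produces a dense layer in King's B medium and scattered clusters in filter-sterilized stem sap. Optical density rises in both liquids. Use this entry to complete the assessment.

Sparse growth on plain coverslips may understate what happens on cellulose-rich vessel walls. Vary the surface before increasing inoculum or incubation.

1. Prepare carboxymethyl cellulose–dopamine in water at 0, 5, 10 and 20 mg/mL, with 20 µL of 1 M NaOH per mL. The polymer imitates the wall, and dopamine anchors it.
2. Cover the slips overnight at 37°C and rinse three times. Check spares with Calcofluor White, since failed coating would give another misleading negative.
3. Inoculate each surface in both liquids at OD600 0.1 for 24 hours at 28°C. Record growth so that starvation is recognizable.
4. Run every combination without cells too, because the polymer may take up stain.
5. Apply 1% crystal violet for 25 minutes, wash three times and measure the stained fraction in at least ten fields, since attachment is patchy.
6. Repeat with independent cultures and adopt the coating that stands clearest above its blank.

A severalfold gain is plausible but unproven for this isolate. It would not establish cellulose recognition, because dopamine or better wetting could also explain it.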